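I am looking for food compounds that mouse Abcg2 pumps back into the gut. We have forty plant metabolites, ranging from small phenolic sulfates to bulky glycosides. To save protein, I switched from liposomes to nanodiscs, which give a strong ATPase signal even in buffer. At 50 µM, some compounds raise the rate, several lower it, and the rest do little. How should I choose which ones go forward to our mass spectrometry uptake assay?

The usual approach is to advance the stimulators and label the suppressors as inhibitors, but that can discard real substrates. A compound lowers hydrolysis whenever the pump cycles more slowly with it than without it, and nanodiscs can make empty cycling fast. With human ABCG2, transported topotecan stimulates in liposomes but slows the enzyme in discs, probably by hindering closure. Smaller estrone-3-sulfate stimulates in both, so a strong baseline need not be the maximum.

Keep your suppressors on the shortlist. First, run concentration series on one disc preparation beside solvent alone, a known stimulator and a known inhibitor. Confirm the directions with independently assembled discs.

Next, retest in liposomes, comparing rates per milligram as well as fold changes. Give compounds that switch to stimulation the same priority as your original stimulators. Include the apparently inactive ones, since equal loaded and empty rates give a flat response.

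Finally, assign substrate status only from ATP-dependent uptake. Do not sort by bulk, which is an unvalidated predictor, or assume that mouse protein matches human.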